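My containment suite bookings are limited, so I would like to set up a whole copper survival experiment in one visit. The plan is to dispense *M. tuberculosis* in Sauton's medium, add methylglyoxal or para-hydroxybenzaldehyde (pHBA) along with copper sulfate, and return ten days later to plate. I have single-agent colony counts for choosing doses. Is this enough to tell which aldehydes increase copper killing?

Book a second setup visit, because pHBA should go in 24 hours ahead of copper. Given simultaneously, it appears to reduce killing, so you could dismiss a real sensitizer. Do not move methylglyoxal earlier with it. That compound behaves the other way around, sensitizing alongside copper and protecting when it comes first.

At the first visit, seed all wells at an OD580 of 0.08 and add 1.2 mM pHBA to its wells. At the second, add a copper series centered near 30 µM, plus fresh methylglyoxal at a nontoxic dose in its own wells. Carry time-matched untreated and single-agent controls for both schedules. After ten days at 37°C, plate from undiluted through about 10⁻⁶.

For each copper dose, subtract log10(copper only / untreated) from log10(combination / aldehyde only). A negative difference indicates sensitization, and a positive one indicates protection. Confirm the sign independently, and report it with the timing.

The protective effects are less well documented than the sensitizing ones. The same two visits let you test both timings, which you should do before calling either compound inactive.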